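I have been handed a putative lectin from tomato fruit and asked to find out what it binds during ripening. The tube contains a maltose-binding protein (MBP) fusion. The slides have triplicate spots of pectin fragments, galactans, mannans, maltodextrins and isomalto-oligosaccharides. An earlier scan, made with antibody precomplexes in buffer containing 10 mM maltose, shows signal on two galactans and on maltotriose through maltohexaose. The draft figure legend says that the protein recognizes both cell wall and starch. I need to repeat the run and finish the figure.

MBP can stay on printed maltotriose and longer maltodextrins even in 10 mM maltose. That is exactly the starch pattern on this scan, so I cannot yet assign it to the tomato protein.

It is tempting to trust a competitor at 10,000 times its Kd. But the printed chains are better ligands than maltose, and the precomplexes probably gain avidity on dense spots. I need a stronger competitor. Maltotriose has a Kd around 0.16 µM against maltose's 1 µM, which buys me roughly sixfold at the same concentration.

I will put **10 mM maltotriose** into PBS, pH 7.4, with 0.1% BSA and any required metal ions. The fusion and its antibodies will sit in that for 15 minutes before going on the slide. If I end up applying antibodies separately, they get maltotriose as well. Then I will do two washes with 0.01% Tween-20 and one without, **each containing 1 mM maltotriose**, and spin the slide dry.

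I also need two arrays with MBP alone, matched for molarity and detection, one with competitor and one without. The unblocked one should show the maltodextrins and perhaps the isomalto series. The blocked one should be dark all the way to maltohexaose. I must check that our anti-MBP sees the ligand-bound tag, or darkness proves nothing. Support for these amounts is thin, particularly for washing, so if the tag lingers I will increase the wash maltotriose or cut the protein.

A galactan goes in the legend only if all three spots are positive and the blocked tag leaves them blank.

If the starch signals disappear, I still cannot write that the lectin does not bind starch, because maltotriose might inhibit it too. I will drop that claim for now and request a differently tagged construct to test it.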